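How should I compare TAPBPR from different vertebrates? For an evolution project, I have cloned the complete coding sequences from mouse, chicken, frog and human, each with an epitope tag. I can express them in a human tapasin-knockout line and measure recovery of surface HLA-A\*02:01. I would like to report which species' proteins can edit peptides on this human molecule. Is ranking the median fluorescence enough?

The usual first move is to rank the full-length proteins against human TN6 as the negative control. Expect that control to come up positive. TN6 loses binding to folded MHC-I but still rescues with its native transmembrane domain and tail, probably because recognition of nascent molecules inside the cell is more forgiving. An ortholog could likewise rescue without editing.

Put every luminal domain on the HLA-G transmembrane domain to allow trafficking to the surface. Run human wild type and TN6 with each anchor, and express the signals as (test − vector)/(human wild type − vector) within each format. TN6 should drop from high to roughly zero on switching to the chimera. Check this yourself, as it has not been established across cell lines. Without that drop, do not infer editing.

Also measure the tag's total and surface levels, and be cautious about negatives. Chicken TAPBPR can catalyze exchange as a purified ectodomain yet fail as a chimera, perhaps because abundant intracellular protein sequesters MHC-I. Settle each species' status with purified ectodomains in a fluorescent peptide-loading assay.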